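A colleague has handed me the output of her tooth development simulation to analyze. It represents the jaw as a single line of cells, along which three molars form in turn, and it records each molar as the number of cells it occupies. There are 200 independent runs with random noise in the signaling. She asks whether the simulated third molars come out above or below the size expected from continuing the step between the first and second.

With real crowns I would check length and area side by side, because widths can change differently along the row and flip the verdict. These teeth lie on a line, though. They have no width, and cell count is their only size, so the ordinary single analysis is right. For every run I'll take D = (M3 − 2M2 + M1)/M1, then resample runs for a 95% interval on the mean. I'll tell her the simulated tooth is oversized if that interval is wholly positive, undersized if wholly negative, and otherwise not clearly different.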